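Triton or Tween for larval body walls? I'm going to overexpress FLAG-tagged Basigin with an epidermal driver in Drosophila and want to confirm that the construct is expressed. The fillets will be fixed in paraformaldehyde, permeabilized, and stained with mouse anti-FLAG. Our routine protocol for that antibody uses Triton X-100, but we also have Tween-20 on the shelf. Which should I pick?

Use your routine Triton X-100. The special handling associated with epidermal Basigin concerns a rat antibody against Basigin itself. With that reagent, fixing first can leave the epidermis dark while sensory neurons and neuromuscular junctions label, so it is applied to live fillets when the epidermis is the target. The same antibody is reported to need Tween-20, although that advantage hasn't been established.

You are detecting an overexpressed construct through its FLAG tag, so the rat antibody never enters your experiment. Fixing first appears adequate for seeing FLAG-tagged Basigin overexpressed in the epidermis, and a detergent preference reported for a different antibody is no reason to alter your anti-FLAG protocol.

Stain driver-only siblings in parallel to show the background, and compare the epidermal cells of the two genotypes at identical microscope settings. Fix the fillets in 4% paraformaldehyde for 18 minutes at room temperature, permeabilize with Triton at your normal concentration, and add the anti-FLAG afterward as usual.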